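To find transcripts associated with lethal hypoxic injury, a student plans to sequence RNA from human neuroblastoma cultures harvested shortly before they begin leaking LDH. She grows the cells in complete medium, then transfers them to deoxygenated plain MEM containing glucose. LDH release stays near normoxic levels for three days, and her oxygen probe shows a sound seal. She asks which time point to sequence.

**Which harvest should she sequence?**

None yet, because these cultures may never have been approaching death. Plain MEM lacks serum, and starved cells apparently conserve ATP by making less protein.

**How can she obtain suitable samples?**

She should keep 10% serum throughout, including in the deoxygenated medium, and harvest before LDH rises. Translation inhibitors should suppress that rise.

**What must she verify first?**

She should compare time courses with and without serum, including normoxic controls. Only one line supports the effect, and some non-neuronal tumour lines show the reverse.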